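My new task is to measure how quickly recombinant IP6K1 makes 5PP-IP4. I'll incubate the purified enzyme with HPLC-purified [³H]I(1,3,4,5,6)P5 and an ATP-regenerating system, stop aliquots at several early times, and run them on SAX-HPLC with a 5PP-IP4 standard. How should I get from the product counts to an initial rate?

Can I treat all the counts at the product position as 5PP-IP4? I would hesitate with an extract of inositol-labeled HCT116 cells. There the label enters many compounds, and some unidentified signal stays at that position even after IP6K1 and IP6K2 are deleted. Such a sample needs an IP6K-null comparison before the whole peak can be assigned.

In my tubes, however, all the tritium starts in one purified substrate, and the only enzyme acting on it is IP6K1. There is no pool of labeled cellular metabolites to contribute a remnant, so knockout extracts would tell me nothing about this reaction.

The ordinary assay is enough. I'll locate the product with the standard, subtract my usual no-enzyme blank, and divide product counts by total recovered counts. Multiplying that fraction by the starting amount of substrate gives the amount formed. I'll assign the whole blank-corrected peak to 5PP-IP4, fit the linear part of the time course, and report the slope per milligram of enzyme.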